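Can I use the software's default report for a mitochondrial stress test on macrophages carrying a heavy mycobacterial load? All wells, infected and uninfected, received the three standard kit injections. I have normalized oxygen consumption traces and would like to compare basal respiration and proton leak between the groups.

Those reported values come from subtracting the final, rotenone/antimycin A reading from earlier ones, assuming a constant background. In heavily infected macrophages, prior FCCP can inflate that reading, sometimes above baseline, making both results too low or negative.

Rerun with matched wells in each group that receive vehicle instead of FCCP. Average their minimum rates after rotenone/antimycin A. Subtract this from the group's last baseline for basal respiration, and from its oligomycin minimum for leak. The effect is not widely documented, so check whether your traces end differently with and without FCCP.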